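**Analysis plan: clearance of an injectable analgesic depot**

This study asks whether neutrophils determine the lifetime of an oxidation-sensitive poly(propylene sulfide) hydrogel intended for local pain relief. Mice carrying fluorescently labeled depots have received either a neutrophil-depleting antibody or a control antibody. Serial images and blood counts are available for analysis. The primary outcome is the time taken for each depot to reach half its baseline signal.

Reading equal half-lives as proof that neutrophils are unnecessary could dismiss the main degrading cell, since a few continually recruited survivors may provide ample oxidant. We will classify that outcome as unresolved.

Attribution will rest on comparing gp91phox-deficient mice with sex- and background-matched controls, and on sampling depots before and at degradation onset after irradiation and stem cell transplantation. Persistence without the oxidative burst, together with breakdown upon neutrophil return, will support a key role for functional neutrophils without excluding macrophages. Neither outcome is assumed, because the approach comes from limited evidence on hyaluronic acid.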